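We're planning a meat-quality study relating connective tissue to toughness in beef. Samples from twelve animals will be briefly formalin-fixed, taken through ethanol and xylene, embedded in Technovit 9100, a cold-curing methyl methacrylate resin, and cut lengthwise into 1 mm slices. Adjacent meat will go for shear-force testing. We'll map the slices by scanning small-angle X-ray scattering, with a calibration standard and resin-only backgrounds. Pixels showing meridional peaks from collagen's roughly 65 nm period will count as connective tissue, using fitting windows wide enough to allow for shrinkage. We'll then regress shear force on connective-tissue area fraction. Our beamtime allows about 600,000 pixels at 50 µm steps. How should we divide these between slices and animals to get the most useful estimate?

Let's see what the budget buys. At 50 µm steps, 600,000 pixels cover 1,500 square millimetres, or 125 per animal. The regression has only twelve points however we scan, so I'd keep every animal and spread its share across separated slices, because perimysium is patchy over millimetres.

But what makes a pixel count? Collagen must lie in the beam, keep its periodicity, be suitably oriented and give a peak above background. Your wide windows handle a shifted period. Orientation is a partial concern, since fibrils tilted well out of the slice plane lose their peaks, though consistent lengthwise cutting helps.

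Then there's depth. Muscle fibres are typically around 50 µm across, each wrapped in collagenous endomysium, so a beam crossing 1 mm passes through roughly twenty of them. Virtually every tissue pixel contains collagen. With good sensitivity, every animal could approach 100 percent, and with poor sensitivity, the area fraction reports whatever clears the detection threshold.

Could that threshold conveniently select thick perimysium? Perhaps, if peak strength per unit collagen were constant. However, the peaks arise from the electron-density difference between gap and overlap zones, and we're replacing the water in those gaps with resin. From general values, water has about 0.33 electrons per cubic ångström, this kind of resin 0.38, and protein 0.44. Halving the contrast would quarter the intensity, and dehydration may alter it further. Uneven infiltration could therefore masquerade as differing collagen content. Neither resin subtraction nor wider windows would restore the signal.

I'm fairly sure the yes-or-no fraction is the wrong predictor, though less sure how much damage embedding does. I'd use mean integrated collagen peak intensity, normalised for thickness and transmission. I'd also spend 60,000 pixels first on matched wet and embedded pieces from three animals, before embedding the rest, and switch to hydrated slices if the resin signal is weak or tracks the wet signal inconsistently.

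Divide the remainder equally among all twelve animals, with five well-separated slices each and a randomly placed 9,000-pixel field per slice.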